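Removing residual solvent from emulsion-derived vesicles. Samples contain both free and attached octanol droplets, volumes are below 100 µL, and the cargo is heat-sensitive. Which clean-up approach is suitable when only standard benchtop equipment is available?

Use density separation followed by a gentle wash, which needs no heating. Octanol has a density of about 0.83 g/mL and floats, while vesicles containing 200 to 300 mM sucrose sink in osmotically matched glucose.

Layer the sample over about 300 µL of matched solution in a narrow, BSA-coated tube, or simply mix it in if the sample is the denser liquid. Keep any glycerol concentration unchanged. Stand it for one to two hours, or spin at 100 to 300 g for 5 to 10 minutes, chilled if the cargo needs it and the lipids stay fluid. Remove the oily top first, then collect the bottom 20 to 30 µL with a fresh cut tip. You may not see a pellet.

Attached droplets are harder, because large caps carry their vesicles upwards. Before separating, raise the external osmolarity by about 10% and wait 30 to 60 minutes to encourage budding. If caps persist, one minute at 2,000 g can pull them off, though harder spins risk fragmenting the vesicles. This may not work for every preparation, especially with salt present. Try 10 µL first, and keep the upper fraction until you have checked cap removal and recovery under the microscope.

If there is no density contrast, or dissolved octanol matters, remove the floating oil and use a microdialysis cup against matched solution overnight in the cold. This is slower, since octanol dissolves to only about 0.5 mg/mL, and traces may remain in the membrane. Avoid evaporation or vacuum, which remove water and upset the osmotic balance.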